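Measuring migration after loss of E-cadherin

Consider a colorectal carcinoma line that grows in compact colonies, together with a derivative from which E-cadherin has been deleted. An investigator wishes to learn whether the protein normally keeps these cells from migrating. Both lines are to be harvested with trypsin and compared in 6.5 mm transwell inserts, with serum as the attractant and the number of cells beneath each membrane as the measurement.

Junctions must be restored before attraction begins, because newly dissociated or scattered parental cells can migrate like the deletion line. Seed about 40,000 washed cells per insert and hold them for 12 hours with medium lacking serum, insulin and IGF1 on both sides. Only then place the undisturbed insert over 10% serum. Fix 6–24 hours later, according to the line's speed, and divide mutant by parental counts. Starvation may not produce junctions in every cell type, so confirm E-cadherin at parental cell borders at transfer before accepting a negative result.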